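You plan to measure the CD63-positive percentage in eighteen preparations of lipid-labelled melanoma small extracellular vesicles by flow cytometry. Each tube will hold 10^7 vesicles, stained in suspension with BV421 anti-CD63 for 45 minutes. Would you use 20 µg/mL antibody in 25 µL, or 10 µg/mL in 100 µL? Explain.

Model answer: The cheaper option packs the same number of particles into less liquid and relies on concentration to compensate. Labelling can depend on volume and particle input even when the probe seems plentiful, and a particle with too little label is scored as lacking the target.

Here the 25 µL tubes would make all eighteen preparations look poorer in CD63 than they are. At 10 µg/mL, moving from 100 to 25 µL can cut the positive percentage about fourfold, and doubling the concentration may not restore it. CD81 and CD9 escape this loss, for unknown reasons.

I would choose 100 µL, which takes 1,000 ng per tube. On one preparation, I would first cross 2.5–20 µg/mL with 2.5 × 10^6 to 10^7 vesicles at both volumes, using matched isotypes. I would accept a cheaper condition only if more antibody, more volume and fewer vesicles all failed to raise its percentage.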